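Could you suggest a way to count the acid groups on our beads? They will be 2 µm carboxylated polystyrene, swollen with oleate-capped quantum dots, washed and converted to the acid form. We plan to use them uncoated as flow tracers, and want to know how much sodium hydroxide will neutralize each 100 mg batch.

You have two possible sources of acid in one particle, and a method that responds to both will overstate either taken alone. That matters when such beads are meant for conjugation. The dots collect at the surface, where they probably block carboxyls while their oleate adds titratable groups, so the count can rise as coupling falls to a third. Capacity then has to be measured by binding and releasing a reporter.

Your beads stay uncoated, however, and any group that consumes hydroxide belongs in your answer. Use ordinary conductometric titration. Titrate a known mass of the finished beads with standardized sodium hydroxide, find the final equivalence point, and scale to 100 mg.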